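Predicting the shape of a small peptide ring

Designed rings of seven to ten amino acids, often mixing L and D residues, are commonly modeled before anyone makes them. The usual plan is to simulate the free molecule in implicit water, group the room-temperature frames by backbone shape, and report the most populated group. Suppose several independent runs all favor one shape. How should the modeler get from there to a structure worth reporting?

A trajectory's populations reflect both the stability of each basin and the barriers the run manages to cross. Ring closure couples backbone torsions, and runs that share a barrier can agree without reaching equilibrium. For these peptides in implicit solvent, repeats of one protocol agree better than different protocols do, sometimes on a non-native structure. Wrong basins tend to differ between protocols, so pooling dilutes them.

Run replica-exchange molecular dynamics separately with Amber96 and Amber14SB in OBC solvent, using eight replicas spanning 300–455.5 K, 1 μs per replica and exchanges every 1 ps. Add 10 μs of simulated tempering for each of Amber96/OBC and Amber14SB/GBN2, using eight temperatures spanning 300–500 K and exchanges every 6 ps. Together these cost less than one explicit-solvent run and give a near-native prediction for most peptides, typically about 1 Å backbone RMSD from experiment.

Discard the first 10% and concatenate equal numbers of 300 K frames from each protocol. Align them, keep the backbone principal components covering 80% of the variance, cluster with HDBSCAN, and report the largest cluster's centroid.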